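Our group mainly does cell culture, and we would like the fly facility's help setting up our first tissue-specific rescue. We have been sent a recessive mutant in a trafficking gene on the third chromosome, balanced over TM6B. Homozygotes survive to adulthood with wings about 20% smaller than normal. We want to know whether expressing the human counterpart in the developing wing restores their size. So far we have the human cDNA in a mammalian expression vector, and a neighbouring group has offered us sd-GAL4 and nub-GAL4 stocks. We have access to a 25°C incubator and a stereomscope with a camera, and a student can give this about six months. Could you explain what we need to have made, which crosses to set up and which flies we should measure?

I would have a UAS-human cDNA line made and drive it with nub-GAL4, which covers the developing wing blade and is conveniently on chromosome 2. Keep sd-GAL4 as a backup, since it is X-linked and more widely expressed. Check both stocks in FlyBase, because the usual versions are insertions in genes needed for wing growth (nubbin and scalloped). Even one copy might alter your mutant's wings, however healthy the driver stock looks.

Subclone the cDNA into pUASTattB, sequence it, and have an injection company integrate it at a second-chromosome site such as attP40. Allow two to three months for a balanced stock. Order the fly cDNA at the same site as your positive control.

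Ask the facility to use a double-balancer stock to build nub-GAL4/CyO; mutant/TM6B while you wait, then UAS-cDNA/CyO; mutant/TM6B for each construct. Each takes about three generations, at two weeks per generation, leaving time for the experiment and a repeat.

Cross about eight virgin females from the driver stock to four UAS males at 25°C, in three vials, transferring the parents every two or three days because crowding shrinks wings. Collect offspring with straight wings (no CyO) and normal shoulder bristles (no TM6B). These are homozygous mutants carrying both driver and transgene. TM6B usually also makes pupae short and fat, so moving the long ones to a fresh vial simplifies sorting.

Alongside, cross each stock to the original mutant for driver-only and UAS-only homozygotes, and collect plain homozygotes too. Include nub-GAL4 in a wild-type background, with and without the transgene, to define normal size and reveal overexpression effects.

Mount one wing from each of 20 to 30 females per genotype, since males are smaller and cannot be pooled with them. Photograph at fixed magnification with a scale and measure area blind in Fiji. Judge rescue against the driver-only mutants, because if the driver shrinks wings further, a real improvement could leave them no larger than in driverless mutants. Compare each mutant control with the plain homozygotes to reveal a driver effect or leaky UAS expression. If the driver does worsen the wings, partial recovery may only reflect correction of that extra defect.

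If only the fly cDNA rescues, check that the human protein is made. If neither does, try sd-GAL4 or a ubiquitous driver, each with its own driver-only mutants, and test the mutant over a deficiency to confirm that the small wings map to your gene.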